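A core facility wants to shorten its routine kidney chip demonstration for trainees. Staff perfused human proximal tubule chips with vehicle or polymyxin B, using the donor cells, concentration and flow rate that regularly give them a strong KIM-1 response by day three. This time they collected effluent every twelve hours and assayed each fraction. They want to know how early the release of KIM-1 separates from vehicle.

The usual approach is to read effluent KIM-1 against vehicle. Its flaw appears when a flat result is used to clear some other compound because polymyxin B worked.

The reason lies in how the signal forms. Cells express KIM-1, shed it, and the flow carries it out. A compound that kills without driving those steps can leave the signal unchanged at ten times a damaging concentration. Clearing an unfamiliar compound therefore takes viability counts in the chips and proof of delivery.

In this facility, the compound is polymyxin B itself, under conditions already known to raise the marker. Nothing is being inferred about another substance, and the question concerns release alone. The ordinary analysis is right.

At steady flow, the amount collected equals concentration times volume, so the release rate equals concentration times flow rate. Calculate that rate for each chip and interval, and compare the groups, treating fractions as repeated measurements of each chip. Choose the earliest interval from which the treated chips stay clearly above vehicle, and end the demonstration there.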